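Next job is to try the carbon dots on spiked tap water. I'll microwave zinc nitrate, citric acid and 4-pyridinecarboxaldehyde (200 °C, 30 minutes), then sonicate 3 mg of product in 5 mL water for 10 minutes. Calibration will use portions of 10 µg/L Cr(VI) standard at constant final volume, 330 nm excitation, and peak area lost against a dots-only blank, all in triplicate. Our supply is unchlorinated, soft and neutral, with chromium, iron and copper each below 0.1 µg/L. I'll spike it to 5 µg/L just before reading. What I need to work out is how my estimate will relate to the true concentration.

Let's follow the chromium from the tap to the number. We start with under 0.1 µg/L and add 5, so native chromium contributes at most 2%. At neutral pH the spike stays dissolved as chromate and hydrogen chromate, which stick poorly to vessel walls.

Could it turn into Cr(III) before we read it? We would need enough reductant to consume a good fraction of roughly 100 nM chromium. Iron is below 2 nM, organic matter reacts slowly at neutral pH, and we read straight away, so that loss should be negligible. Any reduction by the dots themselves also happens in our standards.

Next the chromium meets the dots. The microwave yield and any material left undispersed affect sensitivity, but cancel when we use the same dispersion throughout. Could the water itself change their emission? Copper and iron are each at most about 2% of the chromium on a molar basis, there is no chlorine, and soft, neutral water brings little salt or buffering. A large shift against the standards is therefore unlikely, and unspiked tap water with dots would show one.

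Finally, we turn lost peak area into concentration. Chromate this dilute absorbs well under 0.001 at 330 nm, so a measurable slope must come from interaction with the dots, which standards and sample share.

We should therefore get close to the true concentration, about 5 µg/L or roughly 100% recovery within the calibration's precision, once we account for the sample's dilution into the final volume.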